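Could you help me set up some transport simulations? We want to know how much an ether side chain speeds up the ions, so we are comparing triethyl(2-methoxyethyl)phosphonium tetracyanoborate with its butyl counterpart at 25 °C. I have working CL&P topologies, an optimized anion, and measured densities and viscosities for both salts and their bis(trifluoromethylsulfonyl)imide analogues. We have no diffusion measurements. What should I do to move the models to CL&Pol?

Start by giving tetracyanoborate atomic dipole moment corrected Hirshfeld (ADCH) charges. The customary CHELPG set can behave well in CL&P yet clump the anions in CL&Pol, slowing diffusion around four- to sevenfold. Your ether-versus-alkyl trend could still come out right, so it won't warn you.

Run ADCH on the anion wavefunction in Multiwfn, average equivalent atoms, and keep the total at exactly −1. Enter the charges before generating Drudes, so each core–Drude pair totals its ADCH value.

Next, scale only the cation–anion Lennard-Jones well depths, and verify this in the pair file. Scaling like-ion pairs too can lower the density and make diffusion ten to twenty times too fast.

In short runs, check density and see whether anion–anion close contacts grow relative to CL&P. Since you lack diffusion data, also simulate a bis(trifluoromethylsulfonyl)imide analogue with its usual charges. The less viscous liquid should diffuse faster. Don't skip these checks, because the advice rests on very few phosphonium salts at one temperature.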